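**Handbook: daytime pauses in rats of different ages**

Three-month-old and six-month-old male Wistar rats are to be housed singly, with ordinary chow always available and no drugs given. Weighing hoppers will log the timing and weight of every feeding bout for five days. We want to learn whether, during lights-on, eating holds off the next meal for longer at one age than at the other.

In such rats, calculated gut fullness predicts daytime waits better than the satiety ratio (first interval divided by first meal size).

1. Start fullness x at zero after a long pause, when little food remains.
2. Update it at every bout, since each adds food: x_new = max(0, √x_old − 0.00055 × gap/2)² + grams eaten. Gap is seconds since eating stopped.
3. Fit daytime interval = a + b × meal-end fullness for each age, pooling rats because waits scatter widely.
4. Compare predicted intervals at a fullness both ages reach, so that neither line is extrapolated.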